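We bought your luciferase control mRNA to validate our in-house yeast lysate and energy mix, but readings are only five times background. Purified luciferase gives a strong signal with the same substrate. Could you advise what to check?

Your purified enzyme shows that detection works, so the likeliest problem is weak translation in the lysate and energy mix. The quickest check is to run the control mRNA in a commercial wheat germ or reticulocyte lysate alongside yours. A strong signal there clears the RNA. Also spike purified luciferase into your complete reaction to confirm that the lysate isn't suppressing the light output.

Then work through these in order:

1. Titrate the salts, because the magnesium optimum is narrow and varies by batch. Try 1 to 7 mM magnesium, then 80 to 200 mM potassium, using acetate or glutamate and counting what the lysate contributes.

2. Remake the energy mix. Typical final concentrations are 1 to 1.5 mM ATP, 0.2 to 2 mM GTP, 25 mM creatine phosphate, 0.25 mg/mL creatine kinase, 0.1 mM of each amino acid and 2 mM DTT at pH 7.4. Use fresh creatine kinase, which is a common point of failure.

3. Check for RNA degradation. Incubate the mRNA in lysate for 0 and 15 minutes, purify it and translate it in the commercial system. If activity drops sharply, add RNase inhibitor at about 1 U/µL. If you treat with micrococcal nuclease, confirm the EGTA quench or try untreated lysate.

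4. Check the mRNA's specification. Yeast strongly prefers capped, polyadenylated transcripts, so an uncapped or EMCV IRES control can work in reticulocyte lysate yet fail in good yeast extract.

5. If nothing helps, make new lysate from mid-log cells, keeping it cold and desalting promptly.

For these tests, start with about 200 ng of mRNA per 15 µL reaction containing 50% lysate. Incubate at 22 to 25 °C, since firefly luciferase is heat sensitive, and sample at 30, 60 and 90 minutes.

If a fresh aliquot also fails in the commercial lysate, please send us the lot number and readings so we can investigate the RNA.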